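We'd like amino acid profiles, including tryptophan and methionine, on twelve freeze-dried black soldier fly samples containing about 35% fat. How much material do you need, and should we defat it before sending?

Please send about 5 g per sample, without defatting. Around 2 g is usually workable, but more allows repeats. That much fat hinders fine grinding, so it is best removed here, with the loss recorded to convert results back to whole larvae.

1. Take a representative sample, and crush it cold if needed, as it smears when warm.
2. Ship it in airtight, labelled tubes, protected from light.
3. Request tryptophan and methionine explicitly. Tryptophan needs separate alkaline hydrolysis, while methionine and cystine need oxidation before acid hydrolysis.
4. Ask for dry matter and nitrogen too, bearing in mind that the usual 6.25 factor overestimates insect protein.

If any are already defatted, tell us the method and the weights before and after.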